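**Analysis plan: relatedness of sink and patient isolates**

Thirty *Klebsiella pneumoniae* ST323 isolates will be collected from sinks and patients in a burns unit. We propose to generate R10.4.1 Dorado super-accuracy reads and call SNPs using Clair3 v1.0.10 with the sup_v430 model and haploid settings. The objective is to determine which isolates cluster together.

In these data, `--haploid_precise` drops some true SNPs without notice because Clair3 designates them heterozygous. Unreported positions will therefore count as reference only after checking with BCFtools. For five alignments, we will also run Clair3 without the option, identify heterozygous sites that BCFtools passes, and evaluate their coverage, mapping quality and support on each strand. Since neither mapping nor assembly consistently outperforms the other, both will be compared with Illumina on selected isolates. We will define clusters by mapping and cross-check marginal ones against polished assemblies.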